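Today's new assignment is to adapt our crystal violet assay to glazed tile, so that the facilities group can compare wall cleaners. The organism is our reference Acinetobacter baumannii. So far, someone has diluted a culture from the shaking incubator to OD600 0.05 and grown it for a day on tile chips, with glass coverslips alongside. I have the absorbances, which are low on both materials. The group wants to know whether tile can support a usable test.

I cannot blame the glaze yet, because the glass is weak too. The step that matters most comes before either surface is inoculated. A. baumannii from a static starter builds much more 24-hour biofilm on glass than it does from a shaken starter, even at matching OD. That benefit is not established for tile, so I must test it, keeping glass as my reference.

First, I will pick fresh colonies into low-salt LB, made with 1% tryptone, 0.5% yeast extract and 0.5% NaCl. At least three independent cultures will stand still and three will shake, all for about 24 hours at 37°C in identical vessels and volumes.

Next, I will mix each at harvest, measure OD600 and dilute immediately to 0.05 in fresh medium. For 20 mL, the starter volume in milliliters is 0.05 × 20 divided by the measured OD. I must not freshen the static cultures on the shaker, since that could throw away their advantage.

Then I will stand 18 mm coverslips and similarly sized thin chips vertically in 12-well plates, with 3 mL per well, for 24 hours at 37°C. Each material needs its own sterile blanks, particularly as cut ceramic edges may hold dye.

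After that, I will dry the pieces, stain for 20 minutes in 0.04% crystal violet, wash, extract in 33% acetic acid and read at 600 nm.

Finally, for each material, I will subtract the blanks and divide the static mean by the shaken mean. If only glass improves, I have reason to investigate the tile itself. If tile gives a strong signal with scatter well below the reduction we care about, I can compare cleaners using that one starter condition, recorded in full. I will include a water-only treatment, because heavier staining does not promise that the film withstands rinsing. It will not tell me whether cells are alive, either.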